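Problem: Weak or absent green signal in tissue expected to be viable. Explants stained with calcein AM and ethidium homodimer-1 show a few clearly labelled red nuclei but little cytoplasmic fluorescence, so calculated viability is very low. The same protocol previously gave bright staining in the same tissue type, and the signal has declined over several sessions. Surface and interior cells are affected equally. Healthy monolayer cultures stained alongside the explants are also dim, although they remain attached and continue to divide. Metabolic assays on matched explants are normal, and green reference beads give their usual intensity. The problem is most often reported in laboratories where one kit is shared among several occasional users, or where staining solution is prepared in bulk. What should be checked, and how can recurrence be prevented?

The likeliest cause is calcein AM that has hydrolysed during storage or handling. Moisture cleaves the ester groups that let it enter cells, whereas ethidium homodimer-1 is comparatively stable. Dim healthy monolayers, normal metabolism and normal bead intensity all point to the staining reagents.

Check the following, in order:

1. The DMSO stock may have absorbed water through repeated opening, especially while cold. Replace it with an unopened vial, using fresh anhydrous DMSO if it needs reconstituting.
2. The working solution may have been stored. Calcein AM deteriorates within hours in aqueous buffer, so discard bulk solution and dilute immediately before use.
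3. The diluent or dilution may have changed. Serum esterases cleave the dye outside cells, so rinse samples and stain in serum-free buffer such as HBSS. Confirm the stock concentration too.

To distinguish these, stain healthy monolayers for 30 minutes with the current working solution, freshly diluted old stock and freshly diluted new stock. Use 2 µM calcein AM, make both fresh dilutions in HBSS, and image at identical settings. If only the new stock is bright, the old stock has failed. If both fresh dilutions are bright, the working solution was at fault. If all are dim, try another lot and compare the acquisition settings with those of an earlier successful image. Hoechst with ethidium provides total and dead counts in the meantime.

To prevent recurrence, store single-use aliquots at 1 to 4 mM in anhydrous DMSO at −20 °C, tightly capped, desiccated and dark. Let each reach room temperature before opening. Occasional users are better served by their own small vials of dry dye, dated on reconstitution. Include a healthy control and one killed with 70% ethanol in every session.

Discard viability figures from the affected sessions, since live cells were undercounted, and repeat with fresh explants.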